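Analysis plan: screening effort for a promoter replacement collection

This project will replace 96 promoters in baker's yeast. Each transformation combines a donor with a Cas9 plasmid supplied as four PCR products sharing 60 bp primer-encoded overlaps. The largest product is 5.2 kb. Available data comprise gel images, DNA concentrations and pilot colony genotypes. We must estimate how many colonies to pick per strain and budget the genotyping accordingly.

Ordinarily, correctly sized bands would justify budgeting from the pilot's edited fraction. However, gels miss lost overlaps on long amplicons, which can produce Cas9-free colonies and inflate screening costs. We will therefore re-amplify each purified, diluted fragment using only 20-nucleotide primers matching its outermost bases, with no-template and assembled-plasmid controls. Fragments that fail while the plasmid amplifies will be remade from original template with another polymerase, initially PrimeSTAR GXL despite its lower fidelity, and retested. Because supporting evidence is sparse, we will repeat the pilot after any replacement and budget from that result.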